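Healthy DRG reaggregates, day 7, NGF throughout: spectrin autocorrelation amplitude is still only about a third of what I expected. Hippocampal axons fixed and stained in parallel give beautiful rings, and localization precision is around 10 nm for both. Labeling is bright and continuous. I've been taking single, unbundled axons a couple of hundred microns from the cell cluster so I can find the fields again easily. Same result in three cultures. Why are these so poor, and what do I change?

My best bet is where you're imaging. A couple of hundred microns from the cluster is very proximal for a day 7 DRG axon, and proximal stretches can be poorly periodic even when healthy, unlike those of hippocampal neurons. Move distally: in week-old mouse reaggregates, a workable zone runs from about 3 mm beyond the cell bodies to 40 µm before the tip, using unbundled axons under 700 nm wide. Your parallel controls and precision make the antibody and microscope unlikely culprits.

The proximal weakness isn't firmly established, so test it on slides you already have. Image 15 to 20 segments each at about 200 µm, mid-axon and in that distal zone, and alternate positions so buffer aging can't create a trend. If amplitude improves farther out, standardize on that distance. A tiled overview with saved stage coordinates will get you back to your fields.

The next possibility is that some of those processes aren't bare axons. Schwann cells migrate out from the cluster, express βII-spectrin and can look like single axons or lie along them, adding bright signal that dilutes the periodicity. Costain for βIII-tubulin, S100 or Sox10, and nuclei. If glia are there, image beyond them and add about 10 µM each of FdU and uridine from day 1 next time. Tubulin may also reveal that a single axon is really two or three, with rings out of register.

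Third, the amplitude you expected may not be comparable, because it depends on axon width, segment length, binning and normalization. Analyze both cell types identically, using straight 2 µm segments of similar caliber. Clear rings by eye with a low score point to analysis, while a weak peak at 190 nm with patchy rings suggests that the lattice really is less ordered.

If confirmed axons are weak at every distance, compare day 7 with day 14, since the lattice matures with time. Should that change nothing, this may simply be your DRG baseline. It's still usable provided that latrunculin A, at a few micromolar for an hour, clearly lowers it.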